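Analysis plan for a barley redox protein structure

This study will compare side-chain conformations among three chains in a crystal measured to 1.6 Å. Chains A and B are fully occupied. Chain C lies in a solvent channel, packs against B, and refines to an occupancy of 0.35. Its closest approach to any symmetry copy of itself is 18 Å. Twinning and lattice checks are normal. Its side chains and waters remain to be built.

Building directly at a reduced contour is standard, but it misleads when a partly occupied molecule overlaps its symmetry mate. That case calls for a temporary supercell, with free-R flags extended to unmeasured reflections so that REFMAC5 fills them in and separates the densities. Chain C is 18 Å from its nearest copy, so there is nothing to separate. We will therefore build it in the measured cell at a lower contour, tie its waters to its group occupancy, and refine normally, checking rotamers, R-free and difference density before comparing the chains.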